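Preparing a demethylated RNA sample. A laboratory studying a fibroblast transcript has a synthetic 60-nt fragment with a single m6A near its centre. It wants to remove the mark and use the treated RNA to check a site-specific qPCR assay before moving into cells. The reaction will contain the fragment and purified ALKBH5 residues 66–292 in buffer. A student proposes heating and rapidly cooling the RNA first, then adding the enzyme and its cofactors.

The student's plan is appropriate. ALKBH5 prefers single-stranded RNA, so the usual practice is to keep the methylated base unpaired.

An exception arises when this same domain is joined by a short linker to dLwaCas13a. The guide should then cover the adenosine, since even closely adjacent guides can fail. Here, however, the domain is free in solution and meets its substrate by diffusion. No tether limits its reach, and annealing a complementary strand over the site would be expected to hinder it.

Proceed by heating the RNA briefly and chilling it on ice. Add the enzyme in reaction buffer containing Fe(II), 2-oxoglutarate and ascorbate, and incubate it alongside a sample without enzyme. Stop both reactions with EDTA and purify the RNA.

Measure the site by SELECT, which couples probe elongation and ligation to qPCR. Normalise to an unmethylated position on the fragment and to the sample without enzyme, and calculate 2^(−ΔΔCt). A value above 1 indicates demethylation. An unmethylated synthetic fragment shows what complete removal would look like.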